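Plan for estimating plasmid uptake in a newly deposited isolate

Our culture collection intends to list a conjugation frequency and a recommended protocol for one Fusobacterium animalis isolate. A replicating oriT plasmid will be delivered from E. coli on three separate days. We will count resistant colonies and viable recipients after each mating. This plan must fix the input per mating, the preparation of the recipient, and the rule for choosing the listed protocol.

Input. Transfer into untreated F. animalis runs at 10^-8 to 10^-7 per recipient across several isolates, so routine small samples would mostly read zero. We will aim for 20 colonies at the lower frequency, which requires 20 ÷ 10^-8 = 2 × 10^9 recipients per mating. All material not used for viable counts will go on selective plates.

Preparation. Ethanol exposure yields about four times as many transconjugants per recipient in strain 7_1 with the MFDpir donor and pDK015. A 42°C shock yields no significant gain there, and we will omit it. Because ethanol's benefit is untested in our isolate, each day's culture will be divided equally. One portion will receive 12% (vol/vol) ethanol for 15 minutes and the other a mock treatment. Both will be washed before meeting equal amounts of donor.

Outcomes. We will report transconjugants per recipient, but choose the protocol on total transconjugants, because recipient death could raise the ratio without adding a colony.

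Decision. We expect roughly 20 to 200 colonies per mock mating. We will list the ethanol protocol if its totals are higher across the replicates, and the untreated protocol otherwise.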